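## Moving dishes lowers distant bystander damage

Moving a partly irradiated cell monolayer before fixation lowers the early DNA damage signal in unirradiated bystander cells, even millimetres from the field. Counts of the damage marker γ-H2AX fall off more with distance from the field's border in moved dishes than in still ones.

Carrying dishes back to the laboratory seems harmless, and mixing might even be expected to spread the signal. Instead, the resulting profile understates distant damage. Transported shams, which are unirradiated controls, correct for background staining but have no radiation-induced signal to lose.

One untested explanation is that mixing dilutes messengers just above the cells, weakening a cell-to-cell relay. A temperature change during transport could instead slow the response.

## Keep dishes still until fixation

Keep dishes motionless from irradiation until fixation. For a 30-minute endpoint, leave them where they were irradiated for the full 30 minutes and fix them there, although this occupies the irradiator. As always outside an incubator, maintain culture temperature and pH, for example with a warmed stage and CO2-independent medium.

## Check transport in other conditions

The effect is established in confluent brain endothelial cultures 30 minutes after X-rays, about 1.5–3 mm outside the field, for counts relative to those at its border. Its absolute size is uncertain, as is whether it affects other cultures or persists to the response's peak several hours later. Do not assume that transport is safe in those cases.

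Before transporting under other conditions, compare carried and still dishes, each with shams, in at least three independent runs. Match medium, holding conditions and fixation time. Blindly score the sham-subtracted percentage of positive nuclei in a preset distant band, without border normalisation.

If scores differ, stop carrying or report the bias. If both groups clearly exceed shams and agree within a preset margin, keep transporting consistently. Anything else is inconclusive, so keep dishes still. The check cannot identify the cause, and even a heated carrier must pass it.

## When carrying is fine

Carrying dishes before irradiation is fine if they then settle and rewarm, because there is no radiation-induced signal yet to disturb. Carrying them after fixation is also fine, because signalling has stopped. Between those steps, keep them still and warm unless you have shown that transport preserves your readout.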